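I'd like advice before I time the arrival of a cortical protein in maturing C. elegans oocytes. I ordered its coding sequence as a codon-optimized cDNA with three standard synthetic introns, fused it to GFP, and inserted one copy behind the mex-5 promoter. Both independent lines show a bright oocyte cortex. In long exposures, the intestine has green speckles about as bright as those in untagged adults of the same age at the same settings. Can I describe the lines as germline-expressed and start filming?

The detail that matters is that you built from cDNA with synthetic introns, so none of the gene's own introns came along. Germline-promoter constructs deserve extra suspicion when they contain a genomic coding region, because native introns may carry enhancers, such as sites for intestinal GATA factors. Your design has no such sequence, and you can predict its pattern in the usual way, from the promoter and any translational control through the untranslated regions.

Your images agree with that prediction. Gut granules autofluoresce, and equally bright speckles in matched untagged animals are just what you should expect. For the record, measure the mean intestinal intensity in the pictures you already have and confirm that both lines lie within the variation among controls. That routine check is worthwhile because promoters and insertion sites can cause misexpression too.

Then describe the lines as germline-expressed, with no intestinal signal detected above background. You have no reason to hunt for intronic motifs or rebuild anything. Choose an exposure that does not saturate the cortex, keep it fixed, and start filming.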